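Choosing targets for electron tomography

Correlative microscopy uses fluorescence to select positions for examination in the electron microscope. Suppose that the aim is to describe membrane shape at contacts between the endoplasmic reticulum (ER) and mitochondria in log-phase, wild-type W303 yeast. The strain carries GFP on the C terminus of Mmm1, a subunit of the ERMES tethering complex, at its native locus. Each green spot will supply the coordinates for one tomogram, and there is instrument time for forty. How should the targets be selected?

The usual approach is to pick clear spots and treat each as a contact. However, in W303, about a quarter of cells with C-terminally tagged Mmm1 contain spots that lie away from mitochondria and have no detectable ERMES partners. A tomogram aimed at one wastes instrument time or puts the wrong structure in the collection. Native expression does not prevent these strays, and normal growth and average counts do not exclude them.

The most useful change is to select targets with another subunit.

1. Tag Mdm12 or Mdm34 at its C terminus at the native locus, leaving Mmm1 untagged. Both give about as many spots as Mmm1, so targets will remain plentiful.
2. Add a mitochondrial matrix marker in another colour, bright enough to reveal small mitochondria.
3. Select spots on or immediately beside that signal, since ERMES sits at the organelle's surface. In log-phase, wild-type W303, Mdm12 spots stay on mitochondria and coincide with partner subunits, although a stray rate of exactly zero has not been established.

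If there is reason to retain the existing strain, examine it before preparing any samples.

1. Add the matrix marker and image about 100 live cells under the intended growth conditions, covering each cell in steps of 0.2–0.3 µm.
2. Search individual slices for spots separated from mitochondria. A projection can superimpose objects that lie at different depths.
3. Keep the strain for that condition if there are essentially no strays. Otherwise, change to Mdm12 or Mdm34 and examine the replacement in the same way.
4. If Mmm1 is indispensable, first try accepting only spots on mitochondria, preferably confirmed by a second tagged subunit. Faint real contacts could be lost, so report the fractions of spots rejected and cells affected.

For this new project, build the Mdm12 strain with a matrix marker before booking the electron microscope.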